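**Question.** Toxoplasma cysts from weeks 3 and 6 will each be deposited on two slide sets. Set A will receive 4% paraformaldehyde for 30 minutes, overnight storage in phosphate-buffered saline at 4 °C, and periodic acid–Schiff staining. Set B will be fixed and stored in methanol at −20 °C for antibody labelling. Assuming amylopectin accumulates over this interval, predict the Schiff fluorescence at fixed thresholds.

**Model answer.** Amount is being inferred from brightness in preserved material, where handling can masquerade as a difference in content. Methanol fixation and storage do dim cyst amylopectin fluorescence, by an unknown mechanism, making stores look smaller.

For that to happen, however, the measured cysts must have been in methanol. Here only the antibody slides are, and they contribute no Schiff readings.

Week 6 should therefore show more pixels in the higher bins, and this can be read as more amylopectin. Set A already gets the treatment that yields strong fluorescence, 30 minutes in 4% paraformaldehyde followed by buffer at 4 °C, so proceed as planned.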